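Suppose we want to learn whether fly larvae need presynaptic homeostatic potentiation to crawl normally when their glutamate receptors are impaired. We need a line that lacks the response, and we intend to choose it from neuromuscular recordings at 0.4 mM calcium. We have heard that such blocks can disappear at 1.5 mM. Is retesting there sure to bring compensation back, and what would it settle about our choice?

Assume that evoked responses are linear sums of quanta the size of spontaneous miniatures. Mean evoked amplitude E then equals mean miniature amplitude q times quantal content m, so m = E/q. Voltage clamp avoids the nonlinear summation that would spoil this step.

Philanthotoxin, at 15 μM for 10 minutes, reduces q to a fraction f of its untreated value. Preserving E therefore demands that R = m(treated)/m(untreated) equal 1/f. Halved miniatures give R = 2 for full compensation and R = 1 for none.

But R rises only if potentiation is both induced and expressed. A mutation can spare induction while making expression calcium-sensitive, so R at 0.4 mM cannot predict R at a roughly physiological 1.5 mM. Measure it at both, in mutants and controls, with magnesium and recording method fixed.

Recovery is not guaranteed. It occurs with loss of Pi3K68D but is unusual, and the retest tells you which kind you have. Since a recovering line might compensate while crawling, choose one whose R stays near 1 at both concentrations while controls compensate.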